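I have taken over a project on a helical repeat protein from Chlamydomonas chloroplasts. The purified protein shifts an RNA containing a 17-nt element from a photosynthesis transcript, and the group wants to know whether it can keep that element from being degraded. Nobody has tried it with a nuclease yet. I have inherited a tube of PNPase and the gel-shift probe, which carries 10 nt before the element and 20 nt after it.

Reusing the probe and looking for a trimmed band would be easy, but an empty lane would tell me little. PNPase is processive, and after loading on a tail it may strip off a properly bound protein. A tail of only about 8 nt may allow this, so my most important choice is where the RNA ends.

1. I will order an RNA that stops 0–1 nt past the element, with a 3′ hydroxyl and 0–2 nt upstream. If the native motif has a longer version, I will include all of it.
2. I will label the 5′ end and hold a trace amount on ice for 20 minutes with about 1 µg of protein in 15 µL.
3. My starting digest will use 0.2 µg of PNPase, 2 mM magnesium and 2 mM phosphate for 30 minutes at 25°C.
4. From a denaturing gel, I will calculate survival as the full-length signal with protein and PNPase divided by that with protein alone. This allows for nucleases in the preparation. I expect no shorter product, and protection may be partial.
5. With no size change to show specificity, I need to see degradation when BSA replaces the protein, greater survival at higher protein doses, and no protection of a nonbinding RNA matched in length and composition.
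6. If nothing survives, I will try a gel shift on the short RNA before abandoning the element.

Should we want the boundary later, I will try yeast Dis3 on a separate RNA with about 9 nt upstream and 12 nt downstream. My provisional product size would be 9 + 17 + 3–5, or 29–31 nt.

This design rests on qualitative evidence from one yeast protein, displacement is inferred, and other labs have had mixed results. I will digest the old probe in parallel to learn whether the tail matters for ours. Protection would demonstrate binding, while leaving its role in the alga open.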